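A hemolysis assay is meant to tell whether a protein bursts red blood cells. I've been reading that washed cells can also burst in plain buffer, while added protein protects them, probably by coating surfaces. The buffer blank then contains extra damage, and subtracting it can erase real activity.

Something similar troubles drug tests in narcoleptic mice. Implanting a brainstem cannula and infusing only vehicle can nearly stop their sudden arrests, possibly through stress, leaving a drug little to suppress. The mechanisms differ, but each control has already travelled some way toward the result being sought.

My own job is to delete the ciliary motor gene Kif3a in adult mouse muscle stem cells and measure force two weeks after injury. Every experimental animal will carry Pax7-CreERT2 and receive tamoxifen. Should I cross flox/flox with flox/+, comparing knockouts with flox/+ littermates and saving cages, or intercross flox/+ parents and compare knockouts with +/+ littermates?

The flox/+ littermate is my buffer well or vehicle infusion: I'd call it zero although it loses an allele. If that weakens repair, I'd underrate Kif3a. I can't take my zero from untouched mice either, since I need to match Cre and tamoxifen.

Analogy can't tell me whether one Kif3a copy suffices. But deleting just one copy of Ift88, another gene needed to build cilia, can reduce ciliation and regeneration in these very cells, so that heterozygous controls shrink the knockout effect. That is reason enough to check.

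I'll intercross, with a single Cre allele in one parent, and breed about eight pups for each mouse needed per group. Cre-positive +/+ animals will be the controls. Heterozygotes will form their own group, whose force and percentage of ciliated stem cells should show whether Kif3a is dosage sensitive too.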